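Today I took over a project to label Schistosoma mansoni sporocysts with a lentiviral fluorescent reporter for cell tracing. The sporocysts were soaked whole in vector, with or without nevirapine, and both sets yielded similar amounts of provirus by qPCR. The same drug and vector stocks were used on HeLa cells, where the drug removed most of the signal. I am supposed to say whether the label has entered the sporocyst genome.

The sporocysts were whole, so nevirapine had to cross a tegument and remain inside. The HeLa result vouches for the reagents but cannot show that this happened. In intact schistosomula, even drugs needing no activation can leave provirus signal undiminished alongside evidence of integration. Exclusion and export are untested explanations, and the observation comes from one laboratory and another stage. I will test sporocyst sensitivity separately over several doses.

My verdict needs controls independent of drug delivery. I will give fresh sporocysts equal amounts of DNase-treated vector, either active or kept at 65°C for two hours, and assay early and late cDNA after 24–48 hours. Heating should leave almost nothing.

Next I will sequence junctions, requiring a vector end joined to at least 30 uniquely mapped host bases at mapping quality 30. After deduplicating and merging within 250 bases, I will tally direct joins to the vector's terminal CA separately.

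Heat-sensitive signal plus authentic junctions would support integration. Otherwise I will suspect plasmid or unintegrated DNA. Fluorescence needs its own check.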